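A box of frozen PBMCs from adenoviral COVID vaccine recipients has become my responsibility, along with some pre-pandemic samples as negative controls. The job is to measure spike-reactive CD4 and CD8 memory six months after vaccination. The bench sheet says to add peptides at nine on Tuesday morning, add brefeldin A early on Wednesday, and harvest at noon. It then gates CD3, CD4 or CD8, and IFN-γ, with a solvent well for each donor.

That schedule comes to 27 hours, long enough for IFN-γ from memory cells to set off MAIT, γδ and NK cells. Those bystanders could be the majority of what stains positive. MAIT cells are mostly CD8+, so a small CD8 response could look several times larger.

The controls would falsely reassure me. Without a spike response, the solvent wells and pre-pandemic samples have little to drive bystanders, so the excess would pass for vaccine memory. Adding CD69 would not help, because bystanders turn it on too.

I will cut the stimulation to about eight hours and add lineage antibodies, which become indispensable if the long schedule has to stay. My order will be live single CD3+ lymphocytes, then TCRγδ-negative cells, then everything outside the Vα7.2+CD161-high gate, then CD4 or CD8, and finally IFN-γ. Each frequency will use its conventional parent as the denominator, with the equivalent solvent frequency subtracted.

I will also compare MAIT percentages between paired wells, in case activation dims their markers and lets some slip through.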